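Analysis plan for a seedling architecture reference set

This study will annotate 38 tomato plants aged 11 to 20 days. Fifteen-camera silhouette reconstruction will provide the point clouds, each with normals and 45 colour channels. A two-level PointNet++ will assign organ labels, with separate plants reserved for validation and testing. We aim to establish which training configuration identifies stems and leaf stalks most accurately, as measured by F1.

The search will include visibly unrealistic coordinate jitter. In such data, noise of 4-11% of plant height increases stem and stalk F1 by about 0.15 relative to no augmentation, whereas realistic noise makes almost no difference. After centring clouds and scaling them to unit height, we will add independent Gaussian noise to training coordinates. Starting at σ = 0.08, we will cover 0, 0.005, 0.01-0.09 in 0.01 steps, and 0.11. The level with the best validation stem F1, averaged over five runs, will go forward to testing regardless of appearance.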